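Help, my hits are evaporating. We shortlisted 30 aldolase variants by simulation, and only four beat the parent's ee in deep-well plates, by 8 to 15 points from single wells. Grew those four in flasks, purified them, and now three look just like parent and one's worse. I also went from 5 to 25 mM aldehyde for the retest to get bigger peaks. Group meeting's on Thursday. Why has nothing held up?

Most likely, your four hits were lucky wells. Picking the best of 30 single measurements selects for upward noise, which disappears on retesting, and four apparent winners could easily arise with no real improvement. Don't write them off yet, though, because the retest also changed the conditions.

The fivefold jump in aldehyde is the next suspect. It can inhibit or inactivate the enzyme, giving racemic background reaction a larger share. Aldol additions are also reversible, so longer incubations or more enzyme can erode ee and hide an advantage. Less likely, the plate gains came from expression, since a well with more enzyme outruns the background better, and that edge vanishes when you match purified protein.

You can separate these before Thursday with the protein you have. Run the parent and all four variants at 5 and 25 mM in triplicate, with enzyme-free blanks at both concentrations. That's 30 reactions plus blanks. Match the plate's buffer, cosolvent, donor concentration and temperature, and sample at around 10 to 20% conversion as well as at the original endpoint. For bigger peaks, concentrate the extract or inject more.

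If the advantage returns only at 5 mM, it's real but depends on concentration. If it appears only early, shorten the reaction or use less enzyme. If it's absent throughout, it was noise or a plate effect. Meanwhile, look at any replicate parent wells in the original screen, where a spread approaching 10 points would largely explain your hits. Recheck the minor peak integrations too, as small peaks make ee noisy.

If nothing survives, rescreen all 30 from triplicate cultures with six to eight parent wells scattered across each plate, since noise can hide winners too. Should that also come up empty, try saturation mutagenesis at two or three residues around the aldehyde. For Thursday, report four preliminary hits that didn't confirm under changed conditions, and show the matched comparison.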